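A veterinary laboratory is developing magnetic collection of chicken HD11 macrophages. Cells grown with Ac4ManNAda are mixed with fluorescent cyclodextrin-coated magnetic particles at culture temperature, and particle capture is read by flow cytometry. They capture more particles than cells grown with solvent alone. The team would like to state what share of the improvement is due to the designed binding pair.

**Question 1. Why can the existing comparison not supply that share?**

Labeling may change the macrophages themselves. In mouse RAW 264.7 cells, 400 µM Ac4ManNAda for 48 hours increases CD11b and takes CD86 and F-actin to about lipopolysaccharide (LPS) levels with no cyclodextrin present. Activated cells may collect more particles whatever the coating. This knowledge comes from a single line and has no established mechanism, so it must be tested in chicken cells.

**Question 2. How should the team find out whether the tag activates HD11 cells?**

They should first choose a dose and duration by following both labeling and growth. A lower MTT signal needs rechecking with equal cell numbers and death stains, since slow proliferation can resemble toxicity. The stock also needs an endotoxin test.

Leaving out cyclodextrin, they should then compare solvent, the complete reagent, amantadine and adamantanecarboxylic acid up to 800 µM, ManNAc at five times the reagent dose, dose-matched Ac4ManNAc, and LPS. Activation markers, stained with antibodies validated for chicken, are expressed as treated fluorescence divided by solvent fluorescence. Responses to soluble tags without responses to the control sugars point to adamantane.

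Phalloidin flow cytometry and a Griess assay, after short and long exposures, complete the picture. Unchanged shape and absent nitric oxide are both compatible with this activation.

**Question 3. Which measurements give the share they want?**

The essential test offers one labeled batch plain particles, coated particles, and coated particles preblocked with amantadine, all matched for size and brightness. Recognition, R, is coated minus plain capture. Blocking should remove much of R, although reversible binding can leave a remainder.

Activation, A, is labeled minus unlabeled cell capture of plain particles. A dose-dependent rise after amantadine pretreatment would support that interpretation. Provided unlabeled cells capture both particle types equally, the binding pair's share is approximately R/(R + A).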